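Skimming the TDP43 work, I'd have concluded that this protein needs to form droplets to splice RNA, since replacing the aromatic residues in its disordered segments damages both. But two tryptophans help splicing independently. Changing just the phenylalanines abolishes droplets with little cost to splicing.

My other reading concerned a bacterial kinase. Swapping its tail tyrosines for phenylalanine prevents phosphorylation, yet can mimic it, probably because the missing hydroxyl also held subunits together. Each edit seems to remove something with a second occupation.

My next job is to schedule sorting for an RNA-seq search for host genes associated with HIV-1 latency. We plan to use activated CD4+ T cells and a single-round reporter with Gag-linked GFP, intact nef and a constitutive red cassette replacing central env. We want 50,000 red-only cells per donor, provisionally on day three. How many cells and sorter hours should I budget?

Those numbers rest on a replacement being as selective as intended, and shared parts make that doubtful. Central env is my tryptophan or hydroxyl: besides encoding envelope, it forms part of the tat/rev intron. A promoter cassette there can run down Tat and Rev and keep cells artificially silent. Sorting would be quick, but I'd be searching host transcripts for the explanation of a construct defect.

Since other labs' results vary, I'll first compare tat/rev RNA, normalised to gag, after transfecting reporter and parent. I'll plan around a version with the cassette downstream of both second exons, Nef being the price. With that placement, most early silent cells can turn active by about day five, so the pilot must run longer, and I may need far more cells.

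Raising the inoculum also lowers the latent fraction. I'll therefore compare versions at matched total infection, then divide 50,000 by the downstream pilot's late red-only frequency, allow for sorting losses, and book from that.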